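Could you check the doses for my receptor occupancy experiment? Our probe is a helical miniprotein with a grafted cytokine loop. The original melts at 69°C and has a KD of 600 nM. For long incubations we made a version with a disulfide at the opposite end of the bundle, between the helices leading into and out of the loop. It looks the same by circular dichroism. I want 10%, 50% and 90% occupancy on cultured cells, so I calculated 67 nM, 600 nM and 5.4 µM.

Those doses use the original's KD, so measure the crosslinked probe before treating cells. A bond in that position can strengthen binding by over an order of magnitude. Even in a heat-stable protein, it may draw the helices into an arrangement that presents the loop properly, with no change in circular dichroism. How often this happens is not established, and your probe may prove unchanged.

First, rule out disulfide-linked dimers on a nonreducing gel. Next, test both proteins against the receptor in one session, scouting from 5 nM to 50 µM and going lower if needed. Give each its own twofold dilution series centered on its estimated KD, with enough time to follow slow dissociation.

Then recalculate using free concentration = KD × θ / (1 − θ), where θ is occupancy. Your three doses are the new KD divided by nine, the KD itself, and nine times the KD, provided binding reaches equilibrium without depleting the probe. If affinity had improved tenfold, your planned doses would instead occupy about 53%, 91% and 99% of receptors.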